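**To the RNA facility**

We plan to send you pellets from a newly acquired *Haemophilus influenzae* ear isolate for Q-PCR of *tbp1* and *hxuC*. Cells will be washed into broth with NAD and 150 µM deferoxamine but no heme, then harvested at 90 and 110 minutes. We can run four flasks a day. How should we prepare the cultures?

**Reply**

You have specified the challenge, but not how the cells will live beforehand. Earlier nutrition can set a state that survives a change of medium. A cancer line kept for days in low serum, for example, can almost stop forming colonies even in agar with full serum, and nobody knows why.

Your counterpart to that preculture is the seed. If it is too poor in heme for this isolate, scattered measurements could conceal real regulation.

Choosing the healthiest-looking time point won't protect you. Sensitive strains can yield RNA too variable for Q-PCR while viable counts are at their highest, probably because heme stores run low before plating shows it.

Please grow two-hour seeds at several heme levels, including 0.1 and 2 µg/ml. After transfer, count every 30 minutes to 150 minutes, and send independent replicates from both harvests. Even a small, repeatable drop puts both harvests in doubt. Sensitive strains need about 2 µg/ml, but use the lowest level that sustains counts and gives consistent RNA and clear induction.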